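Dear Mira,

A microbiologist delivering an editing plasmid by mating would naturally assume that more donor bacteria mean more edited recipients. Yet standard vectors lack the gene that turns away further partners, so with donors in excess, recipients are engaged repeatedly and can die.

Someone grinding dried root in a magnetic cryomill can be similarly disappointed. The top rate may give coarser powder than a middling one, possibly because the field reverses before the striker completes its blow. The mechanisms differ, but each process has a peak that is easy to run past. Now to your proposal.

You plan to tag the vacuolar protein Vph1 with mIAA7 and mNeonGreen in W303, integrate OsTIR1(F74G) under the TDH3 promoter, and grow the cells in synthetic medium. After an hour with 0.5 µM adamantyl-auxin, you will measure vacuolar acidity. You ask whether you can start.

TDH3 is about as strong as yeast promoters get, which makes it your crowd of donors or your fastest milling rate. Surviving Vph1 could keep the vacuole acidic and lead you to underrate its contribution. Mating can be rescued with a protective gene, but your remedy is the miller's: turn the setting down.

Receptor made from TDH3 can leave more target after treatment, and destroy more beforehand, than receptor made from ADH1. Possibly the surplus occupies target and ubiquitin ligase separately instead of joining them. Please use ADH1, which is ample and should remove about 90% of Vph1 in 30 minutes and over 95% in 60. Confirm this by fluorescence, and compare untreated cells with a tagged strain lacking receptor before you measure acidity.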